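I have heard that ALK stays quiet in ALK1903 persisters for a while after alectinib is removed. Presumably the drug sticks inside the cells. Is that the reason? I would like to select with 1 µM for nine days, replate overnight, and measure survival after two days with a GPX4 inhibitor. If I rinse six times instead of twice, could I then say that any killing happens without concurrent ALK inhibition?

ALK phosphorylation in these cells is indeed low after a day without drug, and it returns by about two weeks. Nobody knows why. Retained alectinib is one possibility. Another is that low ALK activity is part of being a persister, in which case six rinses would achieve nothing more than two.

The way forward follows from how your number arises. Survival is the signal in compound wells divided by the signal in vehicle wells. Both sets share the same alectinib history, so the ratio measures the compound's effect at whatever ALK activity that history leaves. Retained drug would make it a hidden combination and could bias the denominator. A persister trait would make it a single treatment of cells with ALK off. Neither gives the effect with ALK on.

Since survival cannot reveal ALK activity, you need a separate measurement from spare vehicle wells at dosing. A phospho-ALK band reflects both protein abundance and phosphorylation, so divide it by total ALK. That quotient has arbitrary units, so scale it to untreated parental cells on the same blot:

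R = (phospho-ALK / total ALK in washed persisters) / (phospho-ALK / total ALK in parental cells).

Include persisters kept on alectinib to show what suppression looks like. ERK and AKT cannot supply this information, because in these persisters they stay phosphorylated with ALK off and respond to erlotinib instead.

Your wording requires R near 1. After one night, expect it to be low, and blot again at readout.

To reach an active target, first try following R on washout days 0, 1, 3, 7 and 15. At the earliest recovery, test the GPX4 inhibitor with and without alectinib, and retest tolerance, since the result describes persisters only while that lasts.

For the overnight experiment, report killing "in inhibitor-free medium, with ALK phosphorylation still low at dosing".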